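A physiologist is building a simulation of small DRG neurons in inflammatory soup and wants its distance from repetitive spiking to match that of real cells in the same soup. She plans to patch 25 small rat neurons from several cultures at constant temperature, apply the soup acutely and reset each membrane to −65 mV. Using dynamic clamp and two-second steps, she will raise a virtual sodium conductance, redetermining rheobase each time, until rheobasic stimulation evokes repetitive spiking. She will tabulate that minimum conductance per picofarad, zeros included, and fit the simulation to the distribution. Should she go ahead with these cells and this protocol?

What is she comparing? She wants real and simulated neurons to need the same added conductance before they fire repetitively. Both are in inflammatory soup. She is not estimating the soup's effect, so she doesn't need an untreated baseline for this fit.

Does resetting to −65 mV distort things? It removes the soup's resting depolarisation and changes channel availability. That would matter for a claim about spontaneous firing. Here it defines a common starting state, which the simulation can share.

Could the stimulus bias the threshold? Added sodium conductance lowers rheobase, so a fixed step would become relatively stronger. She redetermines rheobase each time, which deals with that. Two seconds should be ample to distinguish an onset spike from a train.

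What if some small neurons already fire repetitively? I would expect some to, especially in soup. They are part of the population, and she keeps them as zeros. A zero doesn't say how far past the boundary a cell lies, but simulated cells can be scored the same way. Dividing by capacitance handles much of the size variation. Constant temperature and several cultures limit other unwanted differences. Twenty-five cells should give a rough distribution, though its tails will be uncertain.

Is the virtual conductance a fair yardstick? It injects current without reproducing sodium entry or native channel location. In a compact soma, I expect that to matter little. Its kinetics will affect the threshold, but she can add the identical conductance to the model. Several channel combinations may fit equally well. That limits claims about mechanism, yet her aim is only to match distance from repetitive spiking.

I find no specific reason to change the cells or the protocol, and I am fairly confident in the design. She should go ahead, scoring the simulation with the same virtual conductance, holding voltage and rheobase search.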